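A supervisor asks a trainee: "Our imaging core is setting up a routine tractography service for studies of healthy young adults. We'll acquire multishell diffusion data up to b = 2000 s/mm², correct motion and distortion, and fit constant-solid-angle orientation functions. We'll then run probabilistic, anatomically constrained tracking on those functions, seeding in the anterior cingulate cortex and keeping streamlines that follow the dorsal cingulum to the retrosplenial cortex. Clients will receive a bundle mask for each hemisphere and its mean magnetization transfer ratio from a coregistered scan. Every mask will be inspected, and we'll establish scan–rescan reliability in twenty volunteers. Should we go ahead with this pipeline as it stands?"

Let's start with the orientation model. Constant-solid-angle functions are generally broader than fibre distributions from spherical deconvolution, particularly at moderate b-values, so sampling them probabilistically spreads the streamlines and resolves shallow crossings less well. That would worry us for a tract that fans through the centrum semiovale. The dorsal cingulum, however, is a compact, coherent bundle with one dominant front-to-back orientation, and even a tensor can follow most of it. Data up to b = 2000 are ample for that.

Could the spread carry us into a neighbour? The corpus callosum lies directly beneath, but its fibres run left to right, nearly perpendicular to ours. A streamline that turns into it is unlikely to follow the cingulum to the retrosplenial cortex, so our selection rule discards it. Anatomical constraints reject paths into cerebrospinal fluid and stop those entering cortex, and inspection will catch gross leakage or truncation. Dispersion should mostly cost us streamline yield and a little width at the edges.

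Next we ask what the clients actually receive. Many cingulum axons join and leave along the way, so an end-to-end streamline does not prove an end-to-end connection. But we are supplying a mask and a mean magnetization transfer ratio, neither of which depends on that claim or treats streamline counts as connection strength. Edge voxels and small registration errors will mix some neighbouring tissue into the mean, as with any tract measurement. Distortion correction limits the mismatch, averaging over a long bundle damps local errors, and healthy young adults should have little atrophy or lesion burden to make the mixing differ systematically between groups.

Finally, a reliable result can still be anatomically wrong, but we are checking both things. Inspection tests where the mask lies, and twenty rescanned volunteers give a useful estimate of the combined noise from acquisition, tracking and registration.

For this bundle, population and output, the risk of a materially misleading result is low, and we should go ahead with the pipeline as it stands.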